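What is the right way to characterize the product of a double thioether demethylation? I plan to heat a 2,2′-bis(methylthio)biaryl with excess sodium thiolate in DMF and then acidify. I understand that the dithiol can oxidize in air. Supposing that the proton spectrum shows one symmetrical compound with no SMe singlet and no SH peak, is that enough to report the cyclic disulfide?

No, because a dibenzothiophene fits that description too. You need to know how many sulfurs are present before you assign their oxidation state.

With 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, a large excess of sodium tert-butylthiolate in DMF at 160 °C for an hour, followed by HCl, gives mainly the dibenzothiophene, in about 60% yield. One sulfur is lost and the other bridges the rings. How far this extends to other biaryls or conditions remains open, so treat it as a third candidate and start as follows.

1. Run the reaction on a small scale and quench a sample before committing the rest.

2. Calculate the monoisotopic mass M of your starting material. The dithiol will be M − 28.031, the disulfide M − 30.047, and the dibenzothiophene M − 62.019.

3. Obtain a high-resolution mass spectrum, for example by MALDI, and compare it with those values, allowing for any adduct. This is the key step. The three compounds share their symmetry and aromatic coupling pattern, but the two that lack SH differ in mass by 31.972.

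4. Isolate the product and examine it by NMR, so that a fragment ion doesn't become your assignment. Find the protons ortho to the biaryl bond. In dibenzothiophenes with corannulyl, bromo or boronate ester groups at positions 2 and 8, these are the most downfield signal, at δ 8–9 in CDCl₃, with couplings under 2 Hz. Use the shift only as corroboration.

5. If doubt remains, make a reference from the preformed ring. For the corannulyl compound, brominate dibenzothiophene at positions 2 and 8, then carry out a Miyaura borylation and a Suzuki coupling.

6. If the ring has closed and you need both sulfurs, begin by lowering the temperature or shortening the time. That remedy is unproven, so measure the mass again.

Report the disulfide when the isolated compound matches M − 30.047 and its NMR spectrum agrees.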